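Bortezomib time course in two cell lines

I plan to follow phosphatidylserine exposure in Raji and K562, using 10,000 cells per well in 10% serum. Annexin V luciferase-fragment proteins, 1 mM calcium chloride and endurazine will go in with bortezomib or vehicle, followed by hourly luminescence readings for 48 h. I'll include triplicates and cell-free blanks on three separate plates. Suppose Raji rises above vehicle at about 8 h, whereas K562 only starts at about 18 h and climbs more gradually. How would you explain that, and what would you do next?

The signal requires both exposed phosphatidylserine and substrate released from endurazine, so low esterase activity in K562 could in principle mimic a delay. However, the serum supplies esterase activity to both cultures, and substrate has been forming for hours before either rises. A lower supply would mainly scale down both treated and vehicle signals. Hiding a response for ten hours would take a severe shortage, which is unlikely here.

The additions could also stress the cells, but 1 mM extra calcium is near physiological, annexin binds healthy cells poorly, and vehicle wells share these exposures along with the solvent and evaporation. None is a likely source of a large, drug-dependent difference.

The likeliest explanation is that K562 enters apoptosis later and less synchronously than Raji. This fits its BCR-ABL-driven survival signalling, including high Bcl-xL, although the curves do not establish that mechanism. The next step is a bortezomib dose series with caspase-3/7 activity and annexin/viability-dye flow cytometry at about 8, 18 and 30 h, which should confirm the timing and give the fraction of cells responding. An early proteasome activity measurement would then distinguish weaker target inhibition in K562 from greater resistance downstream. Onset times are more comparable between lines than raw brightness.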